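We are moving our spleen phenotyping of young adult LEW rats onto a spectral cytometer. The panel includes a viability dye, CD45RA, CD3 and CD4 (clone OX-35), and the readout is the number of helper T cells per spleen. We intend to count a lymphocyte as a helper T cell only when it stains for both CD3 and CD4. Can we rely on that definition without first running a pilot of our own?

Yes. Requiring CD3 excludes B cells however brightly they stain for CD4.

1. Gate live, single lymphocytes, so that B cells stuck to T cells are excluded.
2. Select CD3-positive events. Most LEW marginal zone B cells carry surface CD4, nearly half as brightly as CD4 T cells, so CD4 alone would inflate the count on any cytometer.
3. Count CD4-positive events within that gate, since these are the T cells you want.
4. Keep CD4 out of any dump gate used for B-cell counts, because it would discard many marginal zone cells.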